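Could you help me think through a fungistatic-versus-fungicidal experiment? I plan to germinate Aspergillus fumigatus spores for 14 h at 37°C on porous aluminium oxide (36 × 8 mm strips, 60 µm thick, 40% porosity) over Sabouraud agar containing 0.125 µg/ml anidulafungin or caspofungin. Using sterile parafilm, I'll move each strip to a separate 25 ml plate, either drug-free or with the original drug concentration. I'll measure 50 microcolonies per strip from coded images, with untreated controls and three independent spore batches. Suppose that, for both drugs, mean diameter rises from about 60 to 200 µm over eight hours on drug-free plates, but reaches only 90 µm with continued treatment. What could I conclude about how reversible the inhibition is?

The informative comparison is growth after transfer. Diameter increases by 140 µm without drug and by 30 µm with it, a nearly fivefold difference. Both groups have the same age, pretreatment and handling, so the difference can be attributed to drug withdrawal.

Could the strip carry enough drug to spoil the washout? Its pores hold about 7 µl, containing roughly 0.9 ng of dissolved drug. That would be diluted about 3,600-fold across a 25 ml plate. Equilibration won't be complete in eight hours, but dissolved drug leaves such a thin strip within minutes, and diffusion into just the nearby agar gives roughly a few hundredfold dilution. Any retained drug would also slow recovery, so it cannot explain the regrowth.

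The pattern fits how echinocandins act on Aspergillus. They inhibit glucan synthesis at growing tips, producing compact, branched colonies. Some tips may burst, while surviving compartments can resume extension. The increase to 90 µm shows that growth continues slowly even during treatment, and your untreated controls will show how closely the recovered rate approaches normal.

If the pattern holds across your three spore batches, you can conclude that inhibition by both drugs, after 14 hours at 0.125 µg/ml, is substantially reversible within eight hours of withdrawal. Under these conditions, both are fungistatic at the level of the microcolony.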